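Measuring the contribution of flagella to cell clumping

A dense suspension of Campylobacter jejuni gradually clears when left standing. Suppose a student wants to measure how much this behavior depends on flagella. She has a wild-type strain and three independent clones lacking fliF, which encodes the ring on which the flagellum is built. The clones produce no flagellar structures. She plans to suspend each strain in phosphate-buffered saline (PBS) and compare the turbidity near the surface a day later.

The choice of liquid depends on how much flagellar function remains. When flagella are reduced but still present, a mutant may settle as fully as the wild type in PBS or plain Mueller-Hinton broth. Such cases justify trying Mueller-Hinton broth with 0.002% Tween-20, with a reading at 24 hours. The fliF clones, however, build no flagella. Complete loss is generally easy to see in PBS, and the student should proceed as planned.

She first grows the strains overnight on Mueller-Hinton agar and harvests them into PBS. She adjusts each suspension to an OD600 of 1.0 and dispenses 5 mL into each of three glass tubes. Testing all three clones helps distinguish the effect of the deletion from an unrelated change in a single isolate.

She immediately removes the uppermost 1 mL from every tube and measures it against a PBS blank. The remaining 4 mL stands undisturbed in air at room temperature. At 24 hours, she draws another 1 mL from just below the surface, taking care not to stir the sediment, and measures it in the same way. The result for each tube is calculated as follows:

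Percent autoagglutination = 100 × (initial OD − 24-hour OD) / initial OD

A high value means that most cells have left the upper liquid. The wild type should give a high value, while the clones should remain almost entirely suspended. If the wild type fails to settle, she should check that culture and her handling before interpreting the other tubes.

Finally, she repeats the experiment with fresh cultures, because tubes filled from one suspension reflect only technical variation. Restoring fliF provides the usual test that the deletion is responsible. A reproducible difference can then be reported directly from the PBS measurements, together with the temperature and sampling time.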